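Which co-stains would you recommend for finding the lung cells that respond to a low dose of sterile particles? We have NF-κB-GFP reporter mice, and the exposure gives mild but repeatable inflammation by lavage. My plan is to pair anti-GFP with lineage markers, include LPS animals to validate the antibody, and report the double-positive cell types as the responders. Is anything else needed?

You need a different primary readout, because there may be no GFP to colocalise. Mild sterile exposures can recruit neutrophils and induce chemokines while leaving the entire section negative. Your LPS animals could look excellent and still tell you nothing about detecting weak activation.

Put your effort into cell isolation and qPCR. Use a whole-lung time course to pick the harvest, and sample macrophages early too. Purify type II cells from digested lung and macrophages from lavage, taking care to exclude neutrophils. Get at least four independent preparations for particles, time-matched vehicle and LPS.

Test Nfkbia, Nfkbiz, Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b and Nos2 against Actb and Hprt, comparing each cell type with itself in vehicle mice. If several targets go up reliably, you have a responder, stained or not. Reserve "no detectable response" for cells that stay flat at every time yet react to LPS.

The staining problem has not been mapped across reporter lines and doses, so do try your antibody in parallel. Just never rule cells out with it.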